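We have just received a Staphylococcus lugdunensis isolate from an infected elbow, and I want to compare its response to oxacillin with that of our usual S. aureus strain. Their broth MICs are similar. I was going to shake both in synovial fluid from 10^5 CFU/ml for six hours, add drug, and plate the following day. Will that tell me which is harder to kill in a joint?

Equal incubation may give unequal aggregate sizes, which could affect killing. S. aureus typically reaches 5–30 µm at about six hours and clumps visibly by about nine, while S. lugdunensis may stay smaller. Findings vary across laboratories, so image both strains over time in your own vessels and fluid. Choose a target size, ideally from aspirates, and add oxacillin when each culture reaches it. Since joints can contain microscopic aggregates or visible clumps, compare both stages before generalising. If your isolate never reaches one of them, report that too.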